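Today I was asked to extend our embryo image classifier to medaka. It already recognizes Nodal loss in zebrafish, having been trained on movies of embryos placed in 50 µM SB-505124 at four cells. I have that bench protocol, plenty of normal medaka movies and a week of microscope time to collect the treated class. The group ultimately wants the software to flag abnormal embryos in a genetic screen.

My training labels depend on when I dose. If I copy the zebrafish schedule, the medaka will probably disintegrate, and my classifier will learn that debris means Nodal loss. I will therefore wait for visible blastulae, roughly 6–8 hours after fertilization at 28 °C, then add only 7.5 µM and keep it on throughout filming. I need intact examples with missing somites, serious nervous system defects and, frequently, cyclopia. Since support for this recipe is narrow, I will inspect one plate against solvent-treated siblings first and label disintegration separately.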